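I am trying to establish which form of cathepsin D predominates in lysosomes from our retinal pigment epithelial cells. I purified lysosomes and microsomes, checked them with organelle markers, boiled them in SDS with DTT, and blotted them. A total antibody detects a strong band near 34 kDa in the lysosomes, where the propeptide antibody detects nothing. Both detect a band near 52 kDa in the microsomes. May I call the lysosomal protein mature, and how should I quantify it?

Yes, you can call it mature. A missing propeptide signal is ambiguous in fixed cells, where a folded precursor or a bound partner may keep the antibody from its target. You denatured and reduced the fractions before probing, which removes that source of concealment. The lysosomal band also has the size expected of the mature heavy chain, and the microsomal band shows that your propeptide antibody works.

Proceed with ordinary densitometry.

1. Run a dilution series and choose a loading within the linear range of detection.
2. On the total-antibody blot, subtract local background and measure the heavy chain, the precursor position, and any intermediate near 48 kDa.
3. Divide the heavy-chain signal by the sum of those signals in the same lane, and report this as the mature share of the immunoreactive signal.
4. Repeat with at least three independent preparations, and show the organelle markers beside the result.

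Your figure can state that the lysosomal fraction contains predominantly mature cathepsin D.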